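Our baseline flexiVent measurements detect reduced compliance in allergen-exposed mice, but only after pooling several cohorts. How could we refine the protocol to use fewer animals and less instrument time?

I'd switch to compliance from full-range pressure–volume loops. After dust mite, these reveal a much larger deficit than oscillometry or partial loops, probably because degassing equalizes starting volume. A handful of mice per group may suffice, though treatment comparisons need more. Use a pilot to set group size, especially with other allergens or outside BALB/c females.

Measure 24 hours after the last exposure. Degassing is terminal, so do it last, with protocol approval. Under deep anesthesia, give pure oxygen for five minutes, occlude for five, inflate slowly to 40 cmH₂O and deflate to −10. Take the deflation slope around 3 to 7 cmH₂O.

Standardize sex, age, allergen lot, PEEP and volume history, and include cohort as a block. Prepare the next mouse during each run, and collect lavage and tissue from the same animals.

If hyperresponsiveness is the question, methacholine often separates groups with six to ten mice each. Pilot saline and doubling doses from 3.125 to 50 mg/mL, then trim to three informative doses.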